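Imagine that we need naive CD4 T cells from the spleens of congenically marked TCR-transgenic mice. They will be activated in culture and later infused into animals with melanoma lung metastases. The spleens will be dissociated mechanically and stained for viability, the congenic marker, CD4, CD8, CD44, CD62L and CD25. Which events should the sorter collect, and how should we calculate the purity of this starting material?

A gate is correct when the cells it admits match the population wanted, so begin with what is in the tube. Every leukocyte comes from a donor mouse. The congenic marker therefore cannot pick out the naive helper cells, whereas CD4 is part of their definition.

The reasoning differs when donors are recovered after transfer. In cyclophosphamide-treated mice with lung melanoma, many preactivated SMARTA donors are CD4-negative a week later, and a CD4 gate omits cells that belong in the total. This sort comes before activation and transfer, and its purpose is a CD4-positive input. Excluding negative cells loses nothing we want.

It follows that the standard sort is right. Select live singlets, then CD4-positive, CD8-negative cells, then those that are CD44-low, CD62L-high and CD25-negative. Rerun a small aliquot and calculate percentage purity as 100 × live cells meeting those criteria / all live cells.

Sort on CD4 as usual, write down the purity, and put the cells into culture.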